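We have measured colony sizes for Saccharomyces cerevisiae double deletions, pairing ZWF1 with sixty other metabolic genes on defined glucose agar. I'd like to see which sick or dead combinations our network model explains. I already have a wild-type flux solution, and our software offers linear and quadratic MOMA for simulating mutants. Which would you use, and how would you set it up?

I would replace both with Minimization of Metabolites Balance. Either MOMA score changes when a reaction is rewritten with proportionally larger coefficients, because its flux shrinks. Identical chemistry can then yield different synthetic lethals.

Split reversible reactions in the model and reference into nonnegative directions. Calculate each intracellular metabolite's turnover by adding coefficient × flux across reactions that make it, retaining cofactors. Scaling cancels in those products. Minimize Σ|mutant turnover − wild-type turnover| at steady state, within bounds, with the deleted genes' reactions blocked. Compare the predicted relative growth with your colonies.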